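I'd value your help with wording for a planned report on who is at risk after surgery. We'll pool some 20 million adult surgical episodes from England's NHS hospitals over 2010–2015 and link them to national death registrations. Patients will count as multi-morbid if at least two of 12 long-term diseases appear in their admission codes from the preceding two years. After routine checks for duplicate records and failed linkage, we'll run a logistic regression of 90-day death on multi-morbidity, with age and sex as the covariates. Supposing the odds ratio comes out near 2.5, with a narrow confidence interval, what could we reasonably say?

Your model compares the odds of death in patients of the same age and sex, with and without recorded multi-morbidity. That suits a report on who is at risk, since a characteristic can identify vulnerable patients without being the sole cause of their deaths.

Patients at the same hospital will have somewhat similar outcomes, so could pooling them mislead you? Such correlation mainly makes the confidence interval too narrow, and with 20 million episodes even an interval several times wider would sit far above 1. To create an odds ratio of 2.5, multi-morbid patients would have to be heavily concentrated in hospitals with much higher mortality for otherwise similar patients. In practice, NHS acute hospitals all treat many patients of both kinds, and differences between them are modest beside an association this large. Allowing for hospital might shift the estimate a little, but it would leave your message intact.

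Keep the word "odds", although the risk ratio will be similar where death is uncommon, and give the absolute mortality in each group alongside it. You could reasonably write:

"Among adults undergoing surgery in English NHS hospitals in 2010–2015, those with at least two of 12 long-term diseases recorded in the preceding two years had about 2.5 times the odds of dying within 90 days, compared with those with fewer, after adjustment for age and sex. Multi-morbidity identifies a group at substantially higher risk of death after surgery."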